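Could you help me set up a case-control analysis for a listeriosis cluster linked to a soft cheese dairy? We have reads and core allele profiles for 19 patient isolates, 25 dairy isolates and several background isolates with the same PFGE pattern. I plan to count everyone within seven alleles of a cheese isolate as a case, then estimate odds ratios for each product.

An unrelated Listeria isolate can be fewer core alleles from outbreak members than they are from each other. Your cutoff, or UPGMA, could therefore admit patients infected elsewhere and distort the odds ratios.

Fix the case definition first. Build a neighbor-joining tree from assembly-based calls, alone or combined with assembly-free calls. Root it on the same sequence type with another PFGE pattern. Provisionally count patients inside the clade holding the dairy isolates and linked cases, checking that unrelated isolates fall outside. Confirm with whole-genome MLST or SNPs before estimating anything.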